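The compound CLR03 is supposed to show what cells do when given the inhibitor CLR01 minus its binding activity. I've been reading that, in serum-free fibroblasts, it lowers viability at concentrations where the real inhibitor is tolerated. Any readout needing healthy cells falls in the control wells, and the inhibition is understated.

Dextran causes comparable trouble in worm embryos. Injected to mark passive entry into the spindle region, it unaccountably builds up there, so proteins measured against it scarcely seem enriched. Neither mechanism is known, but each reference quietly does some of what the test substance was expected to do.

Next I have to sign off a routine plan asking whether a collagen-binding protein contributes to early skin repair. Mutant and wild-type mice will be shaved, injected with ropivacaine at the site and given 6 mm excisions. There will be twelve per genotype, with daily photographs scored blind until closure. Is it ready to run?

Nothing here tells me how the reference behaves without its injection. If that nudges it towards the predicted defect, part of the effect is lost before I measure anything. The numbed wild types correspond to the CLR03 wells and the dextran channel, and my error would be to declare the protein irrelevant. One difference matters: the mutants get the drug as well, so I need both genotypes without it.

The related anaesthetic bupivacaine can slow early closure for days and obscure a real genotype gap, with no change in when wounds finally shut. Even that varies among labs, and for ropivacaine I have only grounds to check.

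I'll return the plan, asking for both genotypes to be randomised concurrently to ropivacaine or saline, with alternative analgesia for all settled with the vet. We'll size it for the interaction and analyse days 0–5 separately. If the drug slows wild types and narrows the gap, we'll judge the gene from the saline groups.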